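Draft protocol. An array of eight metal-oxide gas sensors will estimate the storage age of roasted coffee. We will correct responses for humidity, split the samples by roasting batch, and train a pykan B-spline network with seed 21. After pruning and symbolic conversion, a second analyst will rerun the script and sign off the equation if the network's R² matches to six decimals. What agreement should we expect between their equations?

Comments. The sign-off checks an intermediate result, while the product comes from a further round of selection and fitting. Agreement upstream cannot certify such a step, since a minute discrepancy may change which candidate wins. On spectra, pykan's conversion sometimes repeats closely and sometimes turns matching networks into good and unusable equations, probably through amplified rounding differences. I would suspect the same with gas sensors, although only repeats can show whether it happens, or how often. Expect the networks to pass, with no assurance that the analysts hold equivalent formulas. Replace the sign-off with these steps.

1. Train about ten seeds, archiving each equation as it is printed.
2. Repeat at least three about six times, including the worst and the proposed release, in both continuing and fresh processes. Check that the networks match.
3. On validation batches, record accuracy and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², where e and n are equation and network predictions.
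4. Reject fidelity below about 0.5, a tentative screen for gross failures, and report how many fail.
5. Sign off one archived equation, chosen before testing. If it must be regenerable from the script, train with Gaussian radial edges, seeded before initialisation, and omit conversion.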